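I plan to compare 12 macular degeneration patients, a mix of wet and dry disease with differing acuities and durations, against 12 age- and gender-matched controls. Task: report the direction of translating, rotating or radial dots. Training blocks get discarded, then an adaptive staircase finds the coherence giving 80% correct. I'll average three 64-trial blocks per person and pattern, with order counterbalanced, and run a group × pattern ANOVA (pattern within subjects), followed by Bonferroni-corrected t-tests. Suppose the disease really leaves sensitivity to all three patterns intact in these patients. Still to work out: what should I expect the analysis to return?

Let's size the noise first. We have 192 trials per person and pattern. If one staircase is good to roughly 20–25%, averaging three gives about 12–15%, below a plausible 30% spread between people. With 12 per group, the standard error of the group difference is then roughly 13%, so significance needs a gap of around 27%.

Could an extreme observer supply that? One person at three times the typical threshold raises the group mean by about 17%, but raises its standard error similarly. That pushes t towards one, short of the required 2.07. We would need several extremes in the same group, which intact sensitivity gives us no reason to expect. Extra variance could hide a real deficit, but we have supposed there is none. Nor should the staircases run out of range, since normal thresholds sit well below 100% coherence.

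We should therefore expect no significant group effect and no group × pattern interaction, each with about a 5% chance of a false positive, and nonsignificant corrected comparisons between groups. A pattern effect may appear if some motions are harder for everyone. This outcome would fit preserved sensitivity, although the confidence interval would still allow modest deficits.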